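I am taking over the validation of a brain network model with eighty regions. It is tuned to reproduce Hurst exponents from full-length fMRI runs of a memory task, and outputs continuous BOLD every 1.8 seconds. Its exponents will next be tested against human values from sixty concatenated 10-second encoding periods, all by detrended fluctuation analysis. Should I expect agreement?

Prediction and observation will reach the estimator by different routes, since only one is chopped up first. That can separate two values even when the underlying dynamics agree. Chopping may interfere with periodic structure or give short-term smoothness more weight, but nobody has pinned down the cause.

The human data take the chopped route, so I expect the model to look too low. I might then strengthen its slow dynamics to repair a fault that it doesn't have.

Human task exponents generally rise when short phase-locked segments are joined, ending up near similarly segmented rest. I can't assume that the model shifts equally, so adding a constant won't do. I will simulate the actual trial schedule, cut the same sixty segments, and join them in order. Then I will fit simulated and human series over identical small scales, straight in both, and judge agreement region by region.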